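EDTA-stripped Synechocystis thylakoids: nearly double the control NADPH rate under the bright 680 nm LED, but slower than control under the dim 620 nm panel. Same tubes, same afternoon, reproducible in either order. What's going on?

Most likely the EDTA wash has done two things: removed phycobilisomes and uncoupled the membranes. Each lamp reveals a different effect.

At 620 nm, phycocyanin does most of the absorbing, and in dim light the rate depends on how many photons you catch. Low-salt EDTA washes remove that antenna, so the stripped membranes fall behind. At 680 nm, chlorophyll absorbs directly, and in bright light the limit shifts to electron transport. EDTA also releases the F1 part of ATP synthase, letting protons leak and relieving the brake on cytochrome b6f, which could easily double the rate. Getting the same result in either order argues against photodamage or ageing.

Your comparison changes colour and intensity together, so the quickest check is to dim the 680 nm LED with distance or neutral density filters until the rate is proportional to light. At equal chlorophyll, the stripped sample's advantage should largely disappear. If it drops well below the control there too, suspect some PSII damage as well, and try adding back 5 mM CaCl2. Assay both samples with the same 5 to 10 mM MgCl2 so that EDTA carryover doesn't confuse things.

To confirm uncoupling, add 2 to 5 mM NH4Cl or about 1 µM gramicidin under bright 680 nm light. The control should rise towards the stripped rate while the stripped sample barely changes. For antenna loss, compare spectra normalised to the red chlorophyll peak and look for a smaller 620 to 625 nm band. If you kept the EDTA wash, it may be visibly blue.

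If you just want NADPH, use the stripped membranes under bright 680 nm light. If you need the 620 nm panel, add purified phycobilisomes back. Per mL, mix washed membranes (5 µg chlorophyll) with phycobilisomes (about 18 µg phycocyanin) in buffer with 10 mM MgCl2, leave for 20 minutes in darkness at room temperature, then pellet. Raise the dose until the rate levels off, and treat the control too, since isolation alone loses antennae. If antenna loss is the cause, the stripped sample should catch up or pull ahead. Alternatively, skip the EDTA, increase the intensity and add an uncoupler if it helps. If you also need ATP, use unstripped membranes without uncoupler.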